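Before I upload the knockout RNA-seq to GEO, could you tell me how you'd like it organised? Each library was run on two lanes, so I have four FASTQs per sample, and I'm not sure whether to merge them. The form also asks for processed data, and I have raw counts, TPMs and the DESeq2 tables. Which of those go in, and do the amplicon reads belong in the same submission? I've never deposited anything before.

Leave the lanes unmerged and make one GEO sample per library, listing all four FASTQs on its row. Assuming these are R1 and R2 from each lane, enter each lane's pair on its own line in the paired-end section of the metadata spreadsheet. Files should be gzipped, untrimmed and uniquely named, for example KO1_rep1_L001_R1.fastq.gz.

For processed data, submit the raw counts as one tab-delimited matrix, with all genes as rows, stable gene IDs, and column names that exactly match your sample names. Add the TPMs as a second matrix. The DESeq2 tables are optional and can't replace per-sample values, so I'd put those in the paper's supplement.

If the amplicons simply confirm editing, deposit them directly in SRA, where you can link them to the BioProject that GEO creates. If they are a quantitative readout, such as guide counts from a screen, give them their own GEO series with a count table. GEO passes your RNA-seq reads to SRA, so don't submit those twice.

To get started, create an NCBI account and GEO submitter profile, then download the current high-throughput sequencing template. You'll need the cell line, genotype and replicate for each sample, plus the library kit, instrument, genome build, annotation release and software versions. Put the data in one folder, generate MD5 checksums, transfer it by FTP to your personal upload space, and then submit the spreadsheet. Check the reads at the cut site against each sample's label first, because swaps are much easier to fix now.

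Allow a couple of weeks for the accession number, although it often arrives sooner. You can keep the record private and generate a reviewer token for the journal. Choose a generous release date and put it in your calendar, since the data go public automatically unless you extend it. They must also be released once the accession appears in a paper or preprint.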